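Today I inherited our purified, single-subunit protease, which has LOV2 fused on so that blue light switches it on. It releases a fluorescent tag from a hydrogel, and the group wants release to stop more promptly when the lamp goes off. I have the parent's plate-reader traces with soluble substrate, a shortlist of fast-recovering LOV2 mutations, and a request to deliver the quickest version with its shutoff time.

My first impulse is to order the fastest mutation and divide the parent's shutoff time by the published factor. That assumes the cage survives. These residues may also hold the dark fold together, so I should start by expecting more cleavage in darkness. Cleavage is irreversible, and a small leak could strip the gel during setup.

I will therefore make several candidates and first assay each beside the parent, lit and unlit, at equal concentration and for the full duration of a gel experiment. I will use endpoint wells so that the reader's excitation cannot activate my dark controls. Anything leaky or unresponsive goes out. The evidence comes from a different enzyme, and other reports are mixed, so this plate is my test of whether the worry applies.

I will hold the temperature fixed and measure the ceiling by complete digestion. I will list dark cleavage separately from induction, (light − dark)/(ceiling − dark).

Next I need to tell quick shutoff from poor catalysis. I will try 10- and 60-second periods with the lamp on for 10–50% of each. A quick variant should fall behind with long gaps and catch up with short ones, whereas a feeble one will always trail.

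For the survivors, I will model the active fraction with dp/dt = kon(1 − p) − koff·p, taking kon proportional to intensity and near one per second in bright light. A recombinase would need a term for how many of its four subunits must be active. Mine works alone, so with substrate well below Km I can use R = R0·p and induction = 1 − exp(−∫R dt). I will fit koff and R0 for each protein, remembering that this model excludes leak.

Finally, I will check that the parent's 1/koff is plausibly tens of seconds, vary my assumed kon, and report each koff relative to the parent's. I should warn the group that a dramatic speedup in the bare domain may buy us only a modest one.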